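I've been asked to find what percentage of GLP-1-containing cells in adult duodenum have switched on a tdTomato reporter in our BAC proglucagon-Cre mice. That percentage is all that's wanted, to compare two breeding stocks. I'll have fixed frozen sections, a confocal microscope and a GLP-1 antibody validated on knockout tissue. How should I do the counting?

Antibody cross-reactivity would be most people's concern, but the knockout validation answers it.

I do notice a label that may reach beyond its intended owners. Stool DNA can overcall a bile acid pathway that way, probably because bacteria without the pathway carry similar genes. This driver also marks hormone-negative mesenchyme in adult villus cores, so my sections may well contain red cells that aren't L cells.

To mislead me, though, they would have to enter the calculation. My denominator is GLP-1-positive cells, and my numerator is the red subset of those. Hormone-negative cells belong to neither, however numerous they are.

Ordinary double-label counting will do, with no extra stains. I'll pick cells in the GLP-1 channel, reveal tdTomato, and report the double-positive percentage for each mouse as coverage.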